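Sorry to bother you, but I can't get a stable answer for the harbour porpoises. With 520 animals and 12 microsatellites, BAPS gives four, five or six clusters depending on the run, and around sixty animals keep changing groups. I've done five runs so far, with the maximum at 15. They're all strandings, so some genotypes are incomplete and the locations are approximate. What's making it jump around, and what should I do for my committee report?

Most likely the structure is too weak for 12 microsatellites to resolve. Porpoises often differ only slightly and gradually, so BAPS settles on different, similarly good partitions. Incomplete genotypes are the next suspect, followed by relatives or null alleles creating small clusters. Your maximum of 15 is fine, and approximate locations don't affect nonspatial clustering of individuals.

First, compare missing data in the sixty switchers with the rest. If they have more gaps, rerun using animals typed at ten or more loci. If they are well typed but lie between groups on a PCA, weak signal is the likely cause. Check tiny clusters for relatives, screen loci in Micro-Checker, and rerun without any offenders.

Then do ten runs each at maxima of 5, 10 and 15, ranking them by log marginal likelihood within the same dataset. Partitions within about 2 or 3 units are hard to separate. The output also shows how much moving each animal changes that score, which identifies uncertain assignments.

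For the committee, present the best partition, the range of K and the groups that persist, marking switchers as unassigned. If nothing persists, report FST between broad regions and a test of isolation by distance, noting carcass drift. "Weak structure, with the number of clusters unresolved" would be a perfectly defensible result.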